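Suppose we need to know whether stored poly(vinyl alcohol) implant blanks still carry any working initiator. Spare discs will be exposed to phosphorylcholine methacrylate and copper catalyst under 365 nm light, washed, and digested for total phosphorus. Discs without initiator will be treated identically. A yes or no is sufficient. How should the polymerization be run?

Trapped monomer might seem likely to give a false positive, but the initiator-free discs account for that background.

The temptation is to drive growth hard, and forcing a reaction can spoil its product, as surplus diaminopropane crosslinker lowers the softening temperature of acetoacetate networks. On implants, micrometre phosphorylcholine brushes can provoke more fibrosis than bare gel, probably through roughness, which is why ten-unit brushes are preferred.

That harm requires contact with tissue. These discs may well roughen, but they will be digested, and their texture cannot change how much phosphorus they contain. Longer chains simply give more signal.

Use ordinary unrestricted growth, with 500 mM monomer and no sacrificial initiator. Sparge with argon for 30 minutes, irradiate for 20 hours and wash thoroughly. Phosphorus clearly above the control level means that working initiator remains.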